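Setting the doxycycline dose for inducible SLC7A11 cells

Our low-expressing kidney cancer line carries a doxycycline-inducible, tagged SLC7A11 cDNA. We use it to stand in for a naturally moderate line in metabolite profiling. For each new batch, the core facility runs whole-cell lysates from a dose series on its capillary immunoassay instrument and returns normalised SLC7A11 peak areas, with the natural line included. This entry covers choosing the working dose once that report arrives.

1. Include doses giving peaks well above the natural line's. Transgenic SLC7A11 tends to transport less at equal abundance, even with modest induction, probably because it competes for SLC3A2 to reach the surface. Peak areas include protein left inside.
2. Measure linear-range [14C]cystine uptake in unstressed cells across doses, alongside the natural line. Add erastin controls to confirm specificity.
3. Adopt the dose matching that line's background-corrected counts per cell, and expect a larger peak.
4. Avoid a standard conversion factor. Evidence is limited to a few tagged lines, so measure your own gap.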